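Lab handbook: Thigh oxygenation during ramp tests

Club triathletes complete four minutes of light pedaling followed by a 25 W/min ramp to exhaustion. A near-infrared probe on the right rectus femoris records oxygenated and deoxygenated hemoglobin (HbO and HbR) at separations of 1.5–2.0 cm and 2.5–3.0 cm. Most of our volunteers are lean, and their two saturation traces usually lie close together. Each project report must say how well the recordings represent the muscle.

Complete these steps even when the traces overlap. Both pairs sample subcutaneous fat, which resembles muscle in saturation at rest but changes less with exercise. Both can therefore miss a similar part of the fall.

1. Record adipose thickness exactly where the probe sits, in every volunteer. This is the measurement you can least afford to skip, because even a few millimeters can matter and the main test depends on it.

2. Compute HbT = HbO + HbR and SmO2 = 100 × HbO/HbT separately for each pair. These totals include myoglobin. Keep HbT, because the saturation ratio can conceal differences between the sampled volumes.

3. Define the fall as SmO2 during light pedaling minus SmO2 at exhaustion. Resting values can be a few points lower than pedaling values, possibly because movement changes tissue geometry and blood flow.

4. Compute 100 × (HbT_long − HbT_short)/HbT_short. The longer pair reaches deeper, and muscle is richer in hemoglobin than fat, so a positive result suggests layering. Pigment is an unlikely explanation, since thin absorbers barely alter the slope of log amplitude against distance.

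5. Plot each volunteer's fall against thickness and fit fall = a + b × thickness for each pair. Give b with its confidence interval. This is the main test, because dilution predicts smaller falls under thicker fat.

6. Examine whether sex or fitness could account for a negative slope, since either may vary with thickness. Treat a flat slope as inconclusive if the group is small or uniformly lean.

7. Word the report to match the checks. Agreement shows only that the choice between these separations mattered little. If falls depend on thickness, write "probably attenuated" and include thickness in comparisons. If thickness is missing, write "the contribution of fat is unknown."

Apply no correction factor. The evidence is sparse and lacks a muscle-only reference. Repeat the checks for other muscles or spacings.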